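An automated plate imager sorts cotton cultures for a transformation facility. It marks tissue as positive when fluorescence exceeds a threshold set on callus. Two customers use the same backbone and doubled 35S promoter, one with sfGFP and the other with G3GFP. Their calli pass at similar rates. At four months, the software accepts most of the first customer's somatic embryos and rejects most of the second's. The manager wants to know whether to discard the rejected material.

Question 1. Does rejection show that the embryos lack the transgene or have shut down its promoter?

It shows neither. The threshold assumes that brightness in callus carries over into embryos. G3GFP loses brightness during cotton embryogenesis, while sfGFP retains it. The first customer's embryos also show that doubled 35S works at this stage, making the variant the leading suspect.

Question 2. How can the imager test that explanation?

Scan several independent lines per construct as callus, as embryos at one developmental stage and later as organs, with exposure and gain locked. For each stage, calculate R = (G3GFP signal − blank)/(sfGFP signal − blank), using matching empty-vector tissue as the blank. A consistent fall in R points to the protein. A decline in both signals calls for checking the promoter or tissue. No established fold difference exists to use as a software correction.

Question 3. What should the manager do?

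She should hold the rejects for PCR and western blotting, recommend sfGFP or Clover for future orders, and validate each reporter on differentiated tissue before automating its selection.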